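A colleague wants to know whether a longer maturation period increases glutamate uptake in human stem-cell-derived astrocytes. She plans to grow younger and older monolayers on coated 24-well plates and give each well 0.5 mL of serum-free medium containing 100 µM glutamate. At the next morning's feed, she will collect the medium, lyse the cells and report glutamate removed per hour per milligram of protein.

The plan depends on glutamate lasting until morning. If both groups remove all of it, each well will show a loss of 50 nmol, however fast its cells worked. Any apparent difference after normalisation would come from protein content alone.

Established patient-derived glioblastoma monolayers in serum-free physiological medium exhaust a similar concentration within about 3 hours. Spreading that loss across a day gives about an eighth of the rate or less, and daily feeding probably leaves them some 21 hours with hardly any glutamate. Reports vary from lab to lab, and the finding does not establish what these astrocytes will do. I recommend the following steps.

1. Pilot both ages at the intended density, volume and feeding schedule. Include identically coated wells without cells to reveal changes unrelated to uptake.
2. Measure glutamate at 0, 1, 3 and 24 hours. Use separate wells for each time so that sampling does not shrink the volume.
3. Read the curves. If glutamate changes steadily and remains plentiful at both ages, keep the morning collection. If it plateaus or runs out late, add times that capture the decline. If it nears zero within hours, and only with cells, regard each feed as a pulse and continue below.
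4. Sample both ages at, for example, 0, 15, 30, 60, 120 and 180 minutes. Early sampling comes from practical use and has not been directly compared with endpoint rates.
5. Fit a line to the initial, roughly straight decline, using values well above the detection limit. Move the samples earlier if too few qualify.
6. Measure cell protein and calculate net uptake as (cell-free slope − culture slope) × volume ÷ protein. Using µM per hour, mL and mg gives nmol per hour per mg.
7. Mark any rate from an exhausted sample as a lower bound.

She should run the pilot first and, if either group runs out, judge maturation by the initial slopes.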